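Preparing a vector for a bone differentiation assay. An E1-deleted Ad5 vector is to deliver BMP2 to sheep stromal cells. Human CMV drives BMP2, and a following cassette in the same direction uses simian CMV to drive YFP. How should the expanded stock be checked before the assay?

Confirm that BMP2 is still present, because yellow fluorescence cannot show this. ChAd63 grown in HEK293 cells can lose a gene between these promoters almost completely in three passages, so check your Ad5 for the same problem. Digest purified DNA from the working stock beside its parental plasmid, cutting out BMP2. A weakened BMP2 band with new fragments indicates rearrangement. In that case, titrate a mixture of single-gene vectors or, if one vector is essential, first try CMV with EF1α and repeat the digest. Proceed with a stock that retains BMP2.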